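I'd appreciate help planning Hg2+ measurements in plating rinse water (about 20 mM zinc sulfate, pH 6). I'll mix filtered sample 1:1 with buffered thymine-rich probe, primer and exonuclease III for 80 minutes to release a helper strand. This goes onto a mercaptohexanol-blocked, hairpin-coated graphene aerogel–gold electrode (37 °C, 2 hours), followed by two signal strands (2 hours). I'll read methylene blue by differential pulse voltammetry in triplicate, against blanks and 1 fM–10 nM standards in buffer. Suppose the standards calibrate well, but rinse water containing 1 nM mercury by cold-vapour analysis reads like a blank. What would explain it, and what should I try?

Your signal depends on exonuclease III releasing the helper strand, and the enzyme needs Mg2+ at its active site. Mixing 1:1 leaves about 10 mM Zn2+, comparable to or above the magnesium in a typical buffer and far above the level at which zinc inhibits this enzyme. That much zinc can also bind and aggregate DNA. Without digestion, the hairpins stay closed and you get a blank reading, while the zinc-free standards work normally.

To confirm this, run a 1 nM mercury standard with and without 20 mM zinc sulfate. Avoid masking with EDTA, which would also bind the mercury and magnesium.

Your calibration range leaves plenty of room for dilution. A 10,000-fold dilution gives 100 fM mercury and 2 µM zinc before mixing, still a hundred times your lowest mercury standard. At that level you will need very clean buffer and a dilution blank.

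Zinc inhibition of the enzyme is the likely explanation, so dilute the sample 1,000- to 10,000-fold, check spike recovery, and quantify by standard addition.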